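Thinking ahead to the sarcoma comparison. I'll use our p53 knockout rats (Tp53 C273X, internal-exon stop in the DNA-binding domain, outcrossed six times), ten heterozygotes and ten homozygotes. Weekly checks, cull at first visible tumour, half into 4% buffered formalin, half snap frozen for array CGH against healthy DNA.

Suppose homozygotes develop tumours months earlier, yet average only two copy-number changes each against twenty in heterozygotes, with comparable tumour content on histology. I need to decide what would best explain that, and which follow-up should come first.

I first wonder whether C273X leaves a fragment that protects the homozygotes' genomes. It would need substantial activity to explain a tenfold difference. An internal-exon stop should trigger nonsense-mediated decay, and any surviving protein would lack part of the DNA-binding domain, the main nuclear localisation signal and the tetramerisation domain. With tumours also arriving earlier, I can set that aside.

Next I consider what array CGH measures, which is relative copy number averaged over all the cells. Normal tissue would look flat, but comparable tumour content argues against dilution, especially if the two detected changes have the amplitude expected of clonal events. Balanced rearrangements, whole-genome doubling and gains or losses that differ between cells would also be largely invisible. I can therefore infer few clonal imbalances, though not necessarily faithful chromosome segregation.

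I also wonder whether the groups develop the same sarcomas. An excess of osteosarcomas in heterozygotes and haemangiosarcomas in homozygotes could contribute appreciably, so I'd compare within subtype where the existing sections allow it.

My preferred explanation is that the two genotypes take different routes to a tumour. Homozygotes lack p53 in every cell from the outset, so tumours can emerge early without accumulating many selected copy-number changes. Heterozygotes usually must first lose the working allele, which takes time and may select for cells that have undergone chromosome loss or rearrangement. Absence of p53 would then permit a complex clonal genome without being sufficient to produce one. I'd first test the heterozygotes' frozen tumour DNA for loss of the wild-type allele, using quantitative sequencing across C273X against matched healthy DNA. Read alongside the array at Tp53, that separates deletion from copy-neutral loss. I expect most to have lost the allele. Ploidy measurements and interphase FISH on the homozygous tumours would come next, to see whether their quiet profiles conceal variation between cells.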